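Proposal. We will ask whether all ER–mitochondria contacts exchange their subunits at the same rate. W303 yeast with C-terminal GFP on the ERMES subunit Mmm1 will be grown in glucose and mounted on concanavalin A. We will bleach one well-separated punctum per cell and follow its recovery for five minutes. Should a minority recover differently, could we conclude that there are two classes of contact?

Review. Membership of your sample rests on one marker, and the claim rests on a minority within it. Whenever a marker admits a second population, that population's traits can pass for a discovery about the first. In brown fat from cold-exposed mice, the macrophage marker F4/80 also stains dendritic cells, which probably supply most of the division ascribed to macrophages.

Your unusual puncta might likewise not be contacts, and choosing well-separated ones could favour them. You would then report two classes where there is one.

Around 25% of cells with this fusion contain foci that lie off mitochondria and have no detectable ERMES partners. Their nature is unknown, and neither normal growth nor a normal mean count rules them out. Since you need Mmm1 for its kinetics, please add tagged Mdm12 and a matrix marker. Before each bleach, confirm that the punctum contains Mdm12 and borders a mitochondrion in the same slice. Report the fractions of foci excluded and cells affected, and propose two classes only if both remain among verified puncta.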